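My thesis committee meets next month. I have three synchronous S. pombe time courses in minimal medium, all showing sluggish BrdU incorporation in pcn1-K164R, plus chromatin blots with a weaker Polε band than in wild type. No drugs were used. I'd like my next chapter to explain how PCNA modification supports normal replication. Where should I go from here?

Base the chapter on rad18Δ, and describe K164R as probably partly defective PCNA. Removing the ubiquitin ligase Rad18 doesn't reproduce its bulk slowdown, and removing Rad18 or the SUMO ligase Pli1 doesn't reproduce its Polε loss, so credit neither to modification. Labs' findings conflict, so first test both deletions and rad18Δ K164R beside your existing strains. Accept only defects shared by rad18Δ and K164R, and no worse in the double, as ubiquitylation phenotypes. In rad18Δ, look for delayed late regions at matched overall replication, reduced loaded PCNA and extra single-stranded gaps.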